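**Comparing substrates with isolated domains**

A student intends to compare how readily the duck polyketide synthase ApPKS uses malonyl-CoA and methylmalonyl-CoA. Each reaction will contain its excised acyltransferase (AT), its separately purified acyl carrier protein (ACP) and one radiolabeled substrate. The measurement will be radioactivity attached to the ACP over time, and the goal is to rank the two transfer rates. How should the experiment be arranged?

Pair every reaction with a no-AT control and a no-ACP control, and use the duck ACP as planned. Some carriers acylate themselves, so the first control measures labeling that should not be credited to the enzyme. The second reveals background from labeled AT and residual substrate.

Separated ApPKS domains do present a difficulty when condensation is measured. The native ACP gives no detectable product with its ketosynthase, whereas *Escherichia coli* ACP gives product. Here, however, the measurement ends at carrier loading, which the duck AT performs on its own ACP. No later reaction contributes to the signal, so a substitute carrier is unnecessary.

1. Determine the concentration of holo-ACP, the form with the phosphopantetheine arm that accepts the acyl group. Use the same concentration for both substrates, in large excess over AT.
2. Prepare the two labeled substrates at equal concentrations, and record the specific radioactivity of each. Hold buffer, temperature and volume constant.
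3. Start the complete reactions and their controls by adding substrate.
4. Withdraw equal samples at several early times and quench them in cold acid. Collect and wash the precipitated protein.
5. Separate ACP from AT on a nonreducing gel, avoiding strong alkali and prolonged heating, which cleave thioesters. Quantify label at the ACP position against radioactive standards.
6. Correct for background using the no-ACP lane, then subtract the self-loading seen without AT. Divide the remaining radioactivity by the substrate's specific radioactivity to obtain the amount transferred.
7. Plot that amount against time and fit the initial straight portion. If labeling has already leveled off at the first sample, dilute the AT and repeat.

Divide each slope by the amount of AT in the sample, and average independent replicates. Rank the two substrates by these rates, and report them as transfer to the native carrier at the stated concentrations.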